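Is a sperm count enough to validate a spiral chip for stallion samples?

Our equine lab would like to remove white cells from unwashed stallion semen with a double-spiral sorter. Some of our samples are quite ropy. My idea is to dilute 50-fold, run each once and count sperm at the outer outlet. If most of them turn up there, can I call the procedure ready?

No, you also need to measure what comes out with them. In highly viscous, unwashed human semen at that dilution, sperm take their usual route through a double spiral, yet most leukocyte-sized beads join them on the first pass. Rerunning the sperm fraction fixes this. Separation picks up after a pass or two, and by the fourth it is only slightly worse than with thin semen.

That finding concerns beads in human samples, so test your horses' semen directly. Put fluorescent 10-µm beads into your ropiest sample at working dilution and into plain medium. Run both once at the same flow, and work out the share of recovered beads at the sperm outlet. A far higher share with semen means you are affected.

In that case, try four passes, reloading the outer output and throwing away the inner each time. Allow for dead volume, as 50 mL can shrink to roughly 3 mL. Then count beads, actual white cells and sperm, and approve the procedure on carryover and yield together.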